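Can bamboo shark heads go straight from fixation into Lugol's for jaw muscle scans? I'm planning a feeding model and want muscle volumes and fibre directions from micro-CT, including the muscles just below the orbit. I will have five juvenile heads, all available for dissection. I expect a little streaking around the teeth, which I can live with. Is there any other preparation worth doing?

I would take the lenses out first. Teeth aren't the only possible source of streaks, because lenses take up iodine strongly and can cause artefacts too. This rests on anecdote from bamboo sharks and goldfish, and beam hardening is the likely explanation. Any streak crossing a muscle below the orbit could obscure its boundary or its fibres.

Before staining, open a small slit at the edge of each cornea, cut the suspensory ligament and lens muscle, and ease out the lens. Leave the eye cup where it is. After scanning, look through the neighbouring slices for streaks or odd grey values.

This preparation yields usable brain scans, but I can't promise a benefit for jaw muscles, since the artefacts might be too local to reach them. If you later need intact eyes, stain and scan a spare whole, remove its lenses, and rescan straight away without changing any settings. If the muscles look the same, the eyes can stay intact.

Your five heads can all be cut, so remove both lenses from each and then stain.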